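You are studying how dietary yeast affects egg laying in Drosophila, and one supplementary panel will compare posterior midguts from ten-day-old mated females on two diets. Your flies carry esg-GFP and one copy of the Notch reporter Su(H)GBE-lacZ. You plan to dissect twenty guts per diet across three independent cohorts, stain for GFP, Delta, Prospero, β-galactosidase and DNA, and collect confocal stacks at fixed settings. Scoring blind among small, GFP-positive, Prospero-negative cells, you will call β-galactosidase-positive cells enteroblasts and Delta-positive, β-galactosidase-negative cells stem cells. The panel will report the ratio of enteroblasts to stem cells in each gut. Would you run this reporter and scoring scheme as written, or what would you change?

A stem cell daughter begins as a small, esg-positive cell that may still carry Delta. Once it receives a Notch signal, β-galactosidase takes some time to accumulate, so the youngest enteroblasts will briefly score as stem cells or remain unclassified. That lag belongs to the usual operational definition, and one reporter copy is ordinarily sufficient with antibody detection. Cells carrying both markers are assigned unambiguously to the enteroblast class.

As the enteroblast differentiates, stable β-galactosidase and GFP can persist into a young enterocyte. This could inflate the ratio on a diet that speeds turnover, but those cells enlarge as they endoreplicate, and the restriction to small cells largely removes them. Daughters taking the enteroendocrine route can retain GFP and Delta, but are excluded once Prospero appears. Small cells with neither Delta nor β-galactosidase go uncounted, which is acceptable for a ratio of two explicitly marker-defined populations.

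At staining, five labels need not require five channels. Even if the Delta and Prospero antibodies share a host species, membrane and vesicular Delta is distinguishable from nuclear Prospero. Confocal stacks with a DNA stain resolve closely apposed stem cell and enteroblast pairs, while fixed settings and blind scoring keep borderline calls from being judged differently between diets.

At counting, yeast may change gut size and total cell number, but a ratio within each gut does not depend on area or enterocyte density. Age, sex, mating status and region are matched. Twenty guts per diet across three cohorts provide reasonable replication for a supplementary comparison of progenitor composition, and the gut is correctly the unit being reported.

Run the reporter and scoring scheme as written. The size and Prospero criteria already address the main routes to misclassification, and confidence is high that the design suits the intended enteroblast to stem cell ratio.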